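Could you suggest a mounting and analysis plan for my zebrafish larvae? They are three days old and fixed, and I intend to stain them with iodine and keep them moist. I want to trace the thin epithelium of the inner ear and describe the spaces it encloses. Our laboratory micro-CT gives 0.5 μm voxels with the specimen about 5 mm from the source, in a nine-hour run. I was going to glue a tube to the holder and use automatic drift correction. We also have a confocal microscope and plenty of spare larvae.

The main change I would make is to cover the tube with layers of reflective Mylar. At that distance, nine hours of radiant heat could smear the epithelium, weaken its signal, or make it collapse. Glue holds the tube still and drift correction compensates for displacement, but neither deals with tissue warping inside. Mylar reduces the incoming heat while barely attenuating the X-rays.

1. Record the ears by confocal microscopy before staining. Contrast solutions may draw water out of tissue, and the spaces you measure by CT are likely to be too small.

2. Melt cocoa butter until it is only just liquid, embed a stained larva in a plastic straw of about 4 mm diameter, and leave it to solidify. This cushions the larva and keeps it from drying out.

3. Apply a few tight-fitting layers of film around the level of the head, securing them out of view. Turn the stage through 360 degrees to make sure they clear the source.

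4. Allow the assembly to equilibrate, then compare images from one angle taken several minutes apart. Add layers or move farther out if motion continues.

5. Acquire the ear at 0.5–0.6 μm. For wider coverage, use about 1.5 μm or join overlapping scans.

6. Segment by grey level first. Although the butter sets as crystals, it gives a uniform background at this voxel size, so don't build a texture filter in advance. Recheck this if you use strongly phase-sensitive imaging.

7. Look for a sharp, unbroken epithelium, confirm it on sections, and compare the cavities with your confocal images. Good definition does not rule out shrinkage.

The case for Mylar is qualitative and comes from other tissue, so I can't promise how much you will gain. Find out by scanning one spare with the film and then without. The reverse order could carry heat damage into both images.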